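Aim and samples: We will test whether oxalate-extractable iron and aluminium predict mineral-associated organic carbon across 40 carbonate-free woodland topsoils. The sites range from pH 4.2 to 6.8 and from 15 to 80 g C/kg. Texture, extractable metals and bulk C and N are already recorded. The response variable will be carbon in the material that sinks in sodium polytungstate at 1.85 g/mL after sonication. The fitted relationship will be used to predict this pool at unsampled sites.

The usual preparation rinses the heavy fraction until it is salt-free, but this mobilises organic matter from the sodium-saturated soil. Three rinses can remove around a tenth of total carbon. Losses may be greater in carbon-rich soils and smaller in acidic ones, which could distort our slopes. Evidence for those patterns is limited, so we will check them on washed duplicates spanning both gradients.

All model inputs will come from unwashed pellets. We will use low-nitrogen polytungstate, first confirming that the powder has negligible C and N. Pellets will be drained by aspiration, dried with any transfer water to constant mass at about 50 °C, weighed and ground whole.

The response, in g C/kg soil, will equal measured C concentration × fraction mass including salt / initial dry soil mass. Raw concentrations will not be modelled, because retained salt varies between samples. We will verify that light and heavy pools together approach bulk carbon, then regress the response on extractable metals, clay and pH, cross-validating by site.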